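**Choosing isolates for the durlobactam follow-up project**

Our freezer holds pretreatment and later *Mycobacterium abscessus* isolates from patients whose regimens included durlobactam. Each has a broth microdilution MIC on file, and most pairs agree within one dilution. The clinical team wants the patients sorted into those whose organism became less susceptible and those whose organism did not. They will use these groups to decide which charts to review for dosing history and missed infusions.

Assign the groups from agar dilution MICs. Acquired durlobactam resistance, particularly through loss of the penicillin-binding protein PonA1, can lift the agar MIC more than sixteenfold while the broth value doubles at most. Sorting by the filed values could put resistant cases in the comparison group and hide any link with dosing.

1. Retrieve every pair, including those with matching broth results, because those are where missed resistance would sit.
2. Fill 48-well plates with Middlebrook 7H10 agar containing doubling concentrations of durlobactam from 1 to at least 128 mg/L. Leave some wells without drug to confirm growth.
3. Bring cultures to an OD600 of 0.05 and spot 15 µL per well. Run both isolates beside a susceptible reference so that batch differences cannot mimic a change.
4. Incubate for five days at 37 °C. Validate the temperature and endpoint here, and settle the scoring of haze and single colonies first so that readers agree.
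5. Record the lowest concentration without visible growth. The type strain should read near 8 mg/L, which provides a check on the plates.
6. Divide the later MIC by the pretreatment MIC. Assign reduced susceptibility when the ratio is at least four in independent runs, since a twofold difference is ordinary variation.
7. Sequence shifted pairs to exclude replacement by an unrelated strain. Examine *ponA1*, but keep confirmed cases with an intact gene, because other mechanisms exist.
8. Label patients with only broth data as unresolved. More broth replicates will not bring a twofold shift up to the threshold.

Tell the chart reviewers that fourfold is a working cutoff and is not a clinical breakpoint. The evidence comes from laboratory derivatives of one strain, and Mueller-Hinton broth remains untested, so tabulate our agar and broth results together. Consequences for β-lactam combinations and patient outcomes are unknown.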